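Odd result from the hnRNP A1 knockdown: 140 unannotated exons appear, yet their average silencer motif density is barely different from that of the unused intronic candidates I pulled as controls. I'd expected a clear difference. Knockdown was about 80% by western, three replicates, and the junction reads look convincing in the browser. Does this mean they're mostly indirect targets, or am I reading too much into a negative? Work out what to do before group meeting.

You're reading too much into it. Unused candidates may be silent because their splice sites are poor or other repressors hold them down, so similar motif density doesn't make your exons indirect targets. A1 motifs are also short and common, and averaging can hide a few well-placed sites.

Before the meeting, do these in order. First, rematch the controls for splice site strength, length, GC content and host gene expression, ideally within the same genes. Match antisense Alu overlap too, since those repeats are naturally silencer poor. Then count A1-specific motifs as well as the general silencer set, and plot them by position across the exon and about 200 bases of each flank, with bootstrap intervals. Also score each candidate's silencer coverage as (exon − flank) / max(exon, flank), using 100 intronic bases per side, excluding splice signals. Real exons tend to be silencer poor relative to their flanks, which density alone can miss, though rarely included ones like yours may show little contrast. Finally, overlay public hnRNP A1 CLIP data, such as ENCODE eCLIP, restricting it to genes expressed in both cell types.

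More binding near your exons than near matched controls would support direct repression, even with flat motif counts. If both A1 motifs and binding are flat, indirect effects become more plausible, so check your RNA-seq for changes in other splicing factors and for stabilised NMD targets. Missing CLIP peaks alone are weak evidence in poorly covered introns.

I'd present it as 140 exons that appear on knockdown, with directness unresolved. Propose RT-PCR on about ten with an independent knockdown or rescue, followed by mutating the candidate binding sites in two or three minigenes.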